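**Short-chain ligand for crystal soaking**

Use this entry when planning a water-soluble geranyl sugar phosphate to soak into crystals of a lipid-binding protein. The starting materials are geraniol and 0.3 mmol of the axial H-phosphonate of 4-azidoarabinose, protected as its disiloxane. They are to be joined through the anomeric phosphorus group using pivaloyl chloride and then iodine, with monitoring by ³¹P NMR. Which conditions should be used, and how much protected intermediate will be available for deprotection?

Each peak in the monitoring spectrum comes from a phosphorus nucleus, so sugar that loses its phosphorus drops out of view. In the customary solvent, pyridine, that can be a large loss. When this H-phosphonate is coupled with octanol and oxidised, a major by-product can be the N-glycosyl pyridinium salt, in which solvent has become attached to the anomeric carbon. Its cation is detected by ¹H NMR or mass spectrometry. The ligand is built on the same sugar, so prepare it in 2,6-lutidine.

1. **Dissolve the H-phosphonate in about 3 mL of dry lutidine.** This is the essential departure from the usual recipe. Steric hindrance makes lutidine a far poorer nucleophile than pyridine while leaving it an effective base.
2. **Add 1.5 mmol of geraniol and 0.75 mmol of pivaloyl chloride.** These are the 5 and 2.5 equivalents that work for this allylic alcohol.
3. **Stir at room temperature for about a day, checking by ³¹P NMR.** Let the spectrum determine when to stop, because some couplings need two days.
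4. **Cool to 0 °C and treat for one hour with 0.45 mmol of iodine in 50:1 lutidine/water.** This converts the coupled H-phosphonate to the phosphate. Avoid ready-made oxidiser containing pyridine, as the stage responsible for the adduct is uncertain.
5. **Identify the diester before pooling fractions.** Geraniol couplings also produce a glycosyl acyl phosphonate and a glycosyl acyl phosphate, which carry pivaloyl instead of the alcohol. Both appear in phosphorus spectra.
6. **Evaluate any solvent comparison by the amount of diester.** Lutidine works, but it cannot be assumed to outyield pyridine. To compare them, run portions of a single batch to completion, each in one base for both stages, and take quantitative ³¹P spectra with an internal standard before extracting.
7. **Size the remaining work for a 30–40% yield.** That is the usual isolated return, so schedule deprotection and soaking around 0.09–0.12 mmol of protected diester.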